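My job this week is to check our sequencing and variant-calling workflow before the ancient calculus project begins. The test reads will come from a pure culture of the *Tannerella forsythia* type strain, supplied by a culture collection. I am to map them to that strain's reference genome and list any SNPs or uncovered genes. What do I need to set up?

A hasty SNP list from calculus could pass off differences between species as changes within *T. forsythia*, because other Tannerella species map to its reference. With that material, I would first assemble the reads, cluster the genomes by nucleotide identity, and map against the relatives together.

These reads, though, come from a pure culture of the type strain. I already know the species, and no relative is there to contribute reads. I'll map to the single reference, apply the usual depth and quality filters, and inspect any SNPs or gaps directly.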